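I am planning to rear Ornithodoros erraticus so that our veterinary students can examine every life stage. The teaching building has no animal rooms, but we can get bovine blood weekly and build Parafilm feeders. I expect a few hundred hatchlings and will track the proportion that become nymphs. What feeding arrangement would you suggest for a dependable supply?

Settle the larval meal before building everything around feeders. In Ornithodoros tholozani, hands-on experience is that larvae take blood poorly through membranes, whereas they engorge and moult after a night immersed in it. That method works for one population of that species and is not proven better, so for your ticks it is a reason to check.

Divide one larval batch among immersion, intact Parafilm and perforated Parafilm. Give all three the same heparinized bovine blood, up to a week old and PCR-negative for Borrelia, at 35°C for the same overnight period. Otherwise, differences in warmth or time could pass for differences in method.

For immersion, put five larvae into 100 µL of blood per 1.5 mL conical tube in a water bath. Afterwards, remove the blood, rinse three times with phosphate-buffered saline, dry on tissue and house engorged larvae singly in ventilated tubes.

Record feeding, deaths and moults, and keep membranes for nymphs and adults. Adopt the larval method giving the most nymphs per larva exposed, letting convenience break a tie.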